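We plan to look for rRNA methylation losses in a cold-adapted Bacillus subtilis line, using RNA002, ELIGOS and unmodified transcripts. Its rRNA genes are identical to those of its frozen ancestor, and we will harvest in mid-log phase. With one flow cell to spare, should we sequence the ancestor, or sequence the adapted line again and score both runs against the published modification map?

The obvious fear is that new rRNA mutations will distort the error profile, but the identical genes remove it.

What concerns me is that your finding would consist of signals that fail to appear. A map records what is present, which can be more than an instrument sees. Wherever the instrument is blind, intact and altered samples look alike, and repeating the measurement reproduces the blindness. Nor need visibility follow chemical type.

Scored against the map, any invisible Bacillus site would become a reproducible "loss". If you then excused its whole class, you could discard a real loss elsewhere. E. coli shows that this can happen: your method normally misses 23S m6A1618, the three m5C sites and m4Cm1402, yet calls m6A2030, so only that last absence points to a defect, namely reduced RlmJ methylation. The reason is unknown and results differ between labs, so for Bacillus this is a suspicion to test.

Sequence the ancestor, and judge each missing call by whether that very site is called there. Process both strains identically, beginning at an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and tune on the ancestor's known sites. Look about five nucleotides to either side of each. Mark a site as undetermined if the ancestor lacks the call or coverage is poor. Where a well-covered call vanishes only in the adapted line, check whether its error rate has fallen towards the transcript's, and confirm the candidate by oligonucleotide mass spectrometry.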